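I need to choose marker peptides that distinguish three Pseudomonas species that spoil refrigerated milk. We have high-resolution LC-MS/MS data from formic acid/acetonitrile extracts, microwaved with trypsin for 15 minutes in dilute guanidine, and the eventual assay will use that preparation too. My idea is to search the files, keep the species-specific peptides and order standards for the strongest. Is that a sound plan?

A shortlist from a default search could omit your best markers, because allowing two missed cleavages may hide over half the identifiable peptides in such hurried digests. Before ranking anything, calculate M = z × (m/z − 1.0073) for all fragmented ions, assigned or otherwise. Many masses over 3,000 Da suggest partial cleavage. Admit peptides up to 6,000 Da, start at five missed cleavages, and compare with two, three and four at 1% FDR. The best limit is not established, so continue upward until gains flatten. Pick markers using the lowest near-maximal setting for all three species.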